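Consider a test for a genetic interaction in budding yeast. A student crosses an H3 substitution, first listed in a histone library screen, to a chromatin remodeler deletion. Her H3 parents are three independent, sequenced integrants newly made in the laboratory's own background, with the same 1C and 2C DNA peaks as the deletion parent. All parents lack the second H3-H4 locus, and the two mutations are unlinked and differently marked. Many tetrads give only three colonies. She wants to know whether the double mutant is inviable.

Most geneticists would begin by genotyping the survivors and inferring what the dead spores carried, and that is the right course here.

Dead spores can mislead when a parent comes directly from a histone library. Such a stock may have become diploid yet still mate, producing a triploid whose spores mostly die. It may also carry an unrecognized mutation. This student's parents, however, are fresh, independent integrants with haploid DNA content. She has nothing to remake and can analyze the crosses as usual.

1. Dissect a few dozen tetrads from each cross on rich medium, keeping separate records for each integrant. Incubate long enough for slow growers to appear.
2. Replica-plate the colonies to score both markers. Confirm that each segregates 2:2 in complete tetrads.
3. Assign genotypes to the missing spores by assuming the same 2:2 segregation. Set aside tetrads in which the assignment is ambiguous.
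4. Classify the tetrads. If the double mutant is inviable, parental ditypes give four colonies, tetratypes give three, and nonparental ditypes give two, both carrying neither of the tested mutations. For unlinked genes, about a quarter of all spores should die.
5. Compare survival among the four genotypes. Spores with one mutation or neither should mostly live, while double mutants should be absent.
6. Examine the empty positions under the microscope. A spore that never divided may have a germination defect, whereas a microcolony shows that growth began and then failed.

If death is concentrated in the double mutants in all three crosses, she can report synthetic lethality under these conditions. If the double mutants form colonies much smaller than the single mutants would predict, she should report synthetic sickness. To distinguish failed germination from failed growth, she can repeat the dissection with the remodeler gene on a counterselectable plasmid and ask whether the rescued double mutants can lose it.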